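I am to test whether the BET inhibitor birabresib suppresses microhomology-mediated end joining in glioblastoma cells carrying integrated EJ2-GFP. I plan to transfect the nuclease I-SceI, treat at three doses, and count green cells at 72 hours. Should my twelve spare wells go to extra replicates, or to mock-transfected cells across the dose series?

I will be inferring repair from a colour, and the drug has three days to work on whatever produces that colour. A treatment that alters an indicator directly will seem to have altered the thing indicated. In fly feeding tests, papaverine makes a blue food dye less visible, for unknown reasons, so flies that ate it appear to have refused it.

My risk runs the other way. Birabresib can turn EJ2-GFP cells green without any nuclease, though the evidence is from one line and the mechanism is unsettled. Those cells could replace the ones lost through inhibition, and I would call the pathway spared. More replicates would only make that error more precise.

So the wells go to mock transfections, with vehicle and every dose kept for the full 72 hours, and I will read them first. If background is flat, the ordinary comparison stands. If it rises appreciably against the I-SceI signal, I will mark the result as confounded and remeasure with non-replicating reporter plasmids, cut in vitro and read 24 hours after transfection.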